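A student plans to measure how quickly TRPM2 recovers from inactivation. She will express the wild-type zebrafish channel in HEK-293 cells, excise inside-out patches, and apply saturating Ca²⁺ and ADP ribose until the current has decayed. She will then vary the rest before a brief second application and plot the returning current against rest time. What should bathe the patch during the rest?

Question 1. Most people would first try agonist-free 1 mM EGTA. When does that choice mislead?

Answer. It misleads when continued silence of human TRPM2 is taken to prove intrinsic irreversibility. That channel stays inactivated at the roughly 1 nM Ca²⁺ left by EGTA, although limited, unquantified evidence shows partial recovery in ligand-free, Mg²⁺-free 10 mM CDTA.

Question 2. Does this student need the stronger chelator?

Answer. She does not. Her channel comes from zebrafish, and zebrafish TRPM2 recovers fully in ordinary EGTA. There is no persistently inactivated current for CDTA to rescue, so comparing chelators would use up patches without helping her measurement.

Question 3. How should she run the experiment?

Answer. She should leave out Ca²⁺, which slows recovery, and also ADP ribose, since this channel recovers about twice as fast without it. She should keep test pulses brief and few to limit fresh inactivation, and divide each test response by the initial peak. She should go ahead with 1 mM EGTA and read the resulting curve as the recovery time course.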